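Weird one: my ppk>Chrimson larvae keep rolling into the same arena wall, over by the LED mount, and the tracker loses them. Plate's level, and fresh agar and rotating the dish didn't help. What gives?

They're probably being steered by the LED. Larvae tend to roll toward the side where their nociceptors are most strongly activated, so light arriving from one side can send them toward the mount. Rotating the dish leaves that geometry unchanged.

Move the LED to the opposite side and run ten or so larvae from the center, with mixed starting headings.

- If they switch walls, it's the light. Center it above or below the arena with a diffuser, or use a ring or matched opposing LEDs. Check power at the center and four edges, aiming for agreement within about 10%. Symmetry matters too, since an oblique beam can light the floor evenly and still favor one flank.
- If they keep the same wall, look for a reflection off the mount or other fixed hardware, and cover it with matte black material.
- If the raw video shows them reaching every wall but only getting lost at that one, it's glare or shadow. Track under 850 nm light with a filter on the camera that blocks the red.

Even with balanced light, some will reach an edge. Start them centrally, keep pulses to 1 to 2 seconds if your assay allows, and use a bigger arena for longer stimuli. Treat any left versus right results from the old setup as suspect.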